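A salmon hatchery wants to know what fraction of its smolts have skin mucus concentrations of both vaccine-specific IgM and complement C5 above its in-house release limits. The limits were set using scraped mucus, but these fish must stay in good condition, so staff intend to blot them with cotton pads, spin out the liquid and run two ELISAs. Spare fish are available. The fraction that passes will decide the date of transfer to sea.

Choose an absorbent separately for IgM and C5, by testing split mucus against a control with no absorbent, before classifying any smolts.

The reason follows from the path a protein takes. Mucus with concentration C soaks into a material, which releases some of the protein on spinning and retains the rest, presumably by binding. The ELISA therefore sees M = r × C, where the recovery r depends on both protein and material.

Using cotton throughout does not make r equal to one. A constant r preserves rankings, but against a fixed limit L, a fish passes only when C exceeds L/r. If r were one half, it would need twice the intended concentration, and transfer could be delayed needlessly.

An aliquot that touches no absorbent supplies C, so r can be measured:

1. Scrape about twenty spare fish. Divide each sample into 300 µL aliquots, one per material and one control.
2. Load 0.45 µm centrifugal filters holding comparable amounts of absorbent, with none in the control.
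3. Spin at 13,000 × g for ten minutes at 4°C.
4. Assay both proteins, keeping matched aliquots on one plate, and read concentrations from dilution curves.
5. Calculate recovery as 100 × absorbent concentration / control concentration. For each protein, select the material with high, steady recovery in weak and strong samples.

Expect medical wipes to preserve IgM but lose C5, gauze to do the reverse, and cotton to lose both. The evidence covers few products and gives no general correction factor, so your own results decide.

After confirming adequate yield and undamaged skin, lay separate 2.5 × 7 cm pieces on fixed, untouched sites for about fifteen seconds. Keep each on ice in its own filter tube, spin within two hours and freeze at −80°C without pooling. Then count the fish exceeding both limits, reading each protein from its own material.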